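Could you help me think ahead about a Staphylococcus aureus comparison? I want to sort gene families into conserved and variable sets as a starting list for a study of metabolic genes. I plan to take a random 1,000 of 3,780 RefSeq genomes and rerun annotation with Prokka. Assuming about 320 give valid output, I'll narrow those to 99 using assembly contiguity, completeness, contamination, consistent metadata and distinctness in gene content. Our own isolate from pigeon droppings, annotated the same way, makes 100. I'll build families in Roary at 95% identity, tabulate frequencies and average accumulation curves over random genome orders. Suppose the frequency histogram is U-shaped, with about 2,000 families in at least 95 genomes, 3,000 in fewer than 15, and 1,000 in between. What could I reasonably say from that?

You could say that your 100 genomes contain about 6,000 families, with a conserved set of about 2,000, an intermediate set of 1,000 and an uncommon set of 3,000. That is a sound starting list for your metabolic study.

The numbers fit S. aureus. A genome carries roughly 2,600 genes, so about three quarters of each would be conserved. The U shape is expected from a shared backbone plus many sporadic genes, often on phages and plasmids.

RefSeq's many near-identical clinical isolates could make one lineage's genes look universal, but that lineage would have to fill nearly your whole panel. Selecting for distinct gene content thins out those repeats, so redundancy is unlikely to change your split. The frequencies describe this deliberately varied panel, and its averaged curves should show the core levelling off while total families rise ever more slowly.

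Next, assign the families to pathways, using the 2,000 as candidates for shared metabolism and the other 4,000 for strain differences, and mark which ones your pigeon isolate carries.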